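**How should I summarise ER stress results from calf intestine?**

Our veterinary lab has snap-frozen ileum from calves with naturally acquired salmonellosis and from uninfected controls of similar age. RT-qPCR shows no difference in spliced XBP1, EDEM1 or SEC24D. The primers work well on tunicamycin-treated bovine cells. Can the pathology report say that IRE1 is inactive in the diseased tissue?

**Best answer:** Write "undetermined" for now. All three readouts require the ligase RTCB, which infection can lower even while IRE1 is phosphorylated and signalling to JNK.

Extract tissue with phosphatase inhibitors and blot RTCB alongside phosphorylated and total IRE1 and JNK. Validate the IRE1 band by knockdown in bovine cells. Divide phospho/total IRE1 in diseased tissue by the control ratio. An increase beyond replicate variation supports activation, with splicing reported separately, although necropsy samples may miss an early peak.

This mismatch comes from cultured human cells and findings are inconsistent, so let these blots decide for cattle.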